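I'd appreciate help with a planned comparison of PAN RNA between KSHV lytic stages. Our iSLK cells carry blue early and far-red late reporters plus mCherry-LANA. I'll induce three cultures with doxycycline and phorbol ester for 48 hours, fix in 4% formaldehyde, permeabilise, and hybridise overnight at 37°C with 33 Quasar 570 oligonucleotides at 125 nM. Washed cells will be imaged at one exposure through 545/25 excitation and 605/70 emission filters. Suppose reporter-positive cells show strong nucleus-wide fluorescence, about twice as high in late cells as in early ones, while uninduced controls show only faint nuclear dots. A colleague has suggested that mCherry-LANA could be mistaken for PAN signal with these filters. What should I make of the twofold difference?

Your colleague is right that these filters pass mCherry, so the question is how much it contributes. The uninduced cells give you its scale: LANA concentrated on viral episomes, together with any probe background, produces only faint dots at the same exposure.

PAN is the most abundant lytic transcript, reaching very roughly 100,000 or more copies per nucleus, and each can bind up to 33 dye-labelled probes. Strong fluorescence throughout the nucleus is just what that should produce. LANA can rise and redistribute during reactivation, but to explain the doubling it would have to add as much light as the entire strong signal in an early cell. Even a severalfold increase in those faint dots, spread over the nucleus, would fall far short.

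I would read the result as roughly twice as much nuclear PAN signal in late cells, consistent with continued accumulation of a stable RNA and transcription from amplified genomes. Report background-subtracted nuclear intensities, with the three cultures as your replicates.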